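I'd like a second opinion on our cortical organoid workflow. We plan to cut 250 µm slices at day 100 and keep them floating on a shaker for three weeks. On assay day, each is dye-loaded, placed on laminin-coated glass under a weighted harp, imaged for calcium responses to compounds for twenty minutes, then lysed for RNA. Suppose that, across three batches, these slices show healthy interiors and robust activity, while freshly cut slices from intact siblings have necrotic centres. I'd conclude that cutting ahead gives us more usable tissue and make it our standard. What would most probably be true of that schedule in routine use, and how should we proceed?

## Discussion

The benefit makes physical sense. A 250 µm slice puts every cell within about 125 µm of medium, whereas an intact organoid keeps starving its core for those three weeks. Cutting ahead also allows recovery from the blade. Slices can round up and thicken in suspension, but healthy interiors in three batches suggest that this is not limiting over your interval.

I would next consider whether the handling changes what you measure. Laminin is a signalling substrate, and days of attachment can drive migration, outgrowth and altered differentiation. Your slices float throughout culture and meet it only for the assay, which leaves little time for remodelling. Shaking could damage exposed surfaces, and a healed surface could hinder dye or compound entry, but the healthy tissue and robust activity argue against serious damage or failed loading.

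The harp presses on the tissue, and dye loading brings solvent exposure and some calcium buffering. Together with illumination, these could induce immediate early transcripts before lysis. However, they are brief, are shared by treated and control slices, and would apply equally to fresh cuts, so they do not count against the schedule. Some lasting glial response to cutting is possible, but your claim concerns usable tissue and does not require the slices to be identical to intact organoids.

I think it very likely that cutting ahead will keep giving you more viable, active tissue in routine use. Go ahead and make it your standard, with the usual vehicle controls for compound responses.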